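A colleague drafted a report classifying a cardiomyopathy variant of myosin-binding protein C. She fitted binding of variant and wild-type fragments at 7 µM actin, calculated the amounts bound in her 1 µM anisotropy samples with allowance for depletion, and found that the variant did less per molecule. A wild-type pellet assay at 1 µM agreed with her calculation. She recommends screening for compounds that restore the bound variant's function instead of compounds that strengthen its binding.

Measure the variant's own occupancy at 1 µM actin before commissioning that screen. Cosediment both fragments across the titration in sevenfold larger volumes, keeping label, phalloidin, buffer and temperature as in the spectroscopy. Then replot restriction against measured molecules per protomer.

Wild-type agreement validates only wild type. Apparent binding constants can transfer for one construct and fail for its relative, which depletion correction cannot repair. A normally acting variant binding half as much as calculated would appear half as effective. Such failures are thinly documented, so let the replot decide: coinciding curves would point toward restoring binding.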